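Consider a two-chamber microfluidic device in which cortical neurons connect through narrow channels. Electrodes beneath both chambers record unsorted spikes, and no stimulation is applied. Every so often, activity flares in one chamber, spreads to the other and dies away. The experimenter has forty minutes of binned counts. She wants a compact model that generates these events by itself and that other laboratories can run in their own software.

A coupled generalized linear model suits this task, provided that its count distribution travels with it. Construction has five stages.

First, write each electrode's expected count as λ = λmax/(1 + exp(−H))^γ, where H adds a bias to filtered spikes from other electrodes and subtracts adaptation. Estimate λmax and γ along with the couplings. Exponential alternatives seldom burst properly.

Second, use a negative-binomial likelihood, whose variance is λ + λ²/r. Hold r near the mean count separating quiescence from bursts. Five times the median electrode's mean count is a reasonable choice.

Third, represent each electrode's own history through adaptation, c ← c(1 − dt/τ) + S·dt/τ, for count S and bin width dt. Fit roughly five timescales τ and their gains, common to all electrodes. These provide refractoriness and make bursts larger after long pauses.

Fourth, simulate without recorded input, and compare the durations, sizes, intervals and activation order of bursts with the data. Even a model incapable of bursting can forecast the next bin well.

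Fifth, and most important, publish the sampling rule. Drawing g from Gamma(shape r, scale 1/r), independently by electrode and bin, and then drawing Poisson(gλ) yields the required counts exactly.

Sharing only the weights may seem harmless if one imagines that noise merely sparks bursts. Yet the term λ²/r is small during silence and dominant during intense firing. Strong excitation and saturation create a self-sustaining state in which upward fluctuations accomplish little and successive empty bins can cause collapse. Noise thus appears to be the way out of a burst. A recipient who uses plain Poisson sampling with the same parameters should expect frequent, prolonged bursts. One who refits under Poisson should expect very sparse bursts, apparently because the new couplings no longer maintain that state.

These expectations are qualitative, derive from a single preparation and are untested under stimulation. They should weaken if λ stays far below r or if adaptation alone ends bursts. Simulating both samplers shows the size of the effect for a given device.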